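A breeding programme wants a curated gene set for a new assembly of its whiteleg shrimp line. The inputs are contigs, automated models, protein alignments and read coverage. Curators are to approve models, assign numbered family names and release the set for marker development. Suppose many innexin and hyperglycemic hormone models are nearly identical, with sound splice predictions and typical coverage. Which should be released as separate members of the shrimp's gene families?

Start with what a gene predictor sees. It recognises reading frames, splice signals and similarity to known proteins, wherever they occur. Whiteleg shrimp DNA includes multiple copies of a nimavirus approximately 280 kb in length, bearing innexin-like and hormone-like genes with conserved domains and predicted introns. These appear to make both families look larger.

It follows that an annotated total can have two components:

Annotated copies = copies in host sequence + copies inside the virus.

Model quality cannot separate the terms, because both contain convincing genes. Coverage cannot either, because each separately assembled insertion can have typical depth. They differ in the DNA that was repeated along with the gene, which leads to the procedure.

First, align the contigs around the near-identical models against each other to delimit the shared block. Allow for hundreds of kilobases, as nearby genes may also resemble the host's.

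Second, identify the block's contents through protein and profile searches. A model amid several large DNA virus genes, such as DNA polymerase, capsid and envelope genes, belongs to the viral term. One whose contig is too short to reveal its setting remains pending.

Third, where the block is viral, try reconstructing the entire unit by making a consensus of genomic BLASTN matches and extending it to both ends. Each full copy contributes about one consensus length of matches, so:

Copies' worth in the assembly = total matched length ÷ consensus length.

For these recent shrimp insertions, sum the matches exceeding 95% nucleotide identity to the consensus.

Fourth, compare that quotient with the gene count. Uneven representation of viral segments can separate the two, while redundant contigs can raise both. Each model must therefore be assigned by where it lies.

Give numbered shrimp family names to models in distinct, ordinary host sequence, flag the pending ones, and release the virus-borne models on a separate labelled track.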